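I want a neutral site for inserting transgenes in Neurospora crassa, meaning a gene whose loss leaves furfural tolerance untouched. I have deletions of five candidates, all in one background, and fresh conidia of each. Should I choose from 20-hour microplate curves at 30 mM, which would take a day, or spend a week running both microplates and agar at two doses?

Calling a site neutral means trusting an absence of effect, and a short assay can vouch only for the growth that it sees. A defect that emerges later, or under other conditions, passes as normal. Here the reader sees early submerged growth, and some Neurospora deletions that look normal there are plainly furfural-sensitive on agar. Nobody knows why, or how often. You could end up building a handicap into every future strain.

Spend the week, and never clear a site on optical density alone. Run both formats at 0, 30 and 60 mM, with three independent replicates and wild type alongside. Count germination at four and six hours, and score liquid lag apart from endpoint inhibition. On agar, record the delay and then the extension rate, relative to each strain's untreated rate. Choose a site whose deletion stays within wild-type variation on every measure.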